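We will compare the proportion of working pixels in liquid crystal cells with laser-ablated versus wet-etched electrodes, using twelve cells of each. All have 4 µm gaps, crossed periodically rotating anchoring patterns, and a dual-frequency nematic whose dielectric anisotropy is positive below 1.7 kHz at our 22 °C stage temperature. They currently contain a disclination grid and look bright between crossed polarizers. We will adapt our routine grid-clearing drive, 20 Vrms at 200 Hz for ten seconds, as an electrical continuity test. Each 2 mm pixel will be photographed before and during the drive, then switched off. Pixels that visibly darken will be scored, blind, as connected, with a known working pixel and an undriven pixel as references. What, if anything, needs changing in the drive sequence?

Your test registers a loss of birefringence as the director turns toward the cell normal, so the first question is whether a connected pixel could stay bright. At 200 Hz you are more than eightfold below the crossover, where the dielectric anisotropy is positive and the field stands the molecules up. Dielectric heating should be slight, and warming raises the crossover anyway. Twenty volts is well above the usual threshold of a few volts, and a 4 µm layer should respond in much less than ten seconds.

The patterned anchoring will hold thin birefringent layers at the surfaces, and some disclinations may linger. These could leave a faint texture, but you only need visible darkening across a 2 mm pixel, and this drive already clears the grid in routine use. Whether the grid returns afterward does not affect a score made from photographs taken before and during the drive. Your cells also start bright, so there is contrast to lose.

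Could a disconnected pixel darken? An alternating voltage can couple across a broken track, but the pixel has a capacitance of roughly 100 pF, assuming a relative permittivity near ten. A clean break should contribute a picofarad or less, leaving at most about 0.2 V across the liquid crystal, which is below threshold. Fringing fields from neighboring electrodes extend only micrometers, so they cannot darken the whole area. A resistive but continuous track could pass, but that pixel would be both connected and switching under your stated drive, which is what you are counting.

Incomplete ablation or etching could bridge adjacent pixels. That is a fault of isolation, however, and it would show as darkening of an undriven neighbor without making the continuity score wrong. Changes in illumination or exposure would show in your undriven reference, while a failed drive would show in the known working pixel. Both electrode types face the same criterion, scored blind.

Nothing in the drive sequence needs changing. Go ahead with 20 Vrms at 200 Hz for ten seconds, and score the photographs as planned.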